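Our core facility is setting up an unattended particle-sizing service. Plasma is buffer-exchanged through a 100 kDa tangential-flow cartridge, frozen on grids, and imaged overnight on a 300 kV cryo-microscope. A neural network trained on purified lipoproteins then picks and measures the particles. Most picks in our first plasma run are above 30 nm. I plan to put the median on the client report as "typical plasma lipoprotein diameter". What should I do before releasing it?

That median would overstate typical lipoprotein size, because much of the LDL is probably going undetected. Your cartridge, like a 100 kDa spin filter, retains immunoglobulins, fibrinogen and some albumin through buffer exchange. Their projected density hides small particles, and training on clean samples does not prepare the network for it.

Rename the output "diameter of discernible VLDL" and restrict it to filled spheres of roughly 30–80 nm. Pass grids that show these in thin vitreous ice, even when grainy. Flag 18–25 nm picks as putative LDL, and list the occasional bilayered vesicle separately. Validate the picks against hand-annotated plasma images, remembering that annotators will miss LDL too.

Offer a 35 nm size exclusion column to clients who need clean VLDL or vesicle images, explaining that it also depletes LDL. Direct LDL requests to NMR or a piloted density isolation.

Do not apply a correction factor, since the evidence is qualitative and your instrument may behave differently. Check it by running the same amount of purified LDL in buffer and spiked into processed plasma.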